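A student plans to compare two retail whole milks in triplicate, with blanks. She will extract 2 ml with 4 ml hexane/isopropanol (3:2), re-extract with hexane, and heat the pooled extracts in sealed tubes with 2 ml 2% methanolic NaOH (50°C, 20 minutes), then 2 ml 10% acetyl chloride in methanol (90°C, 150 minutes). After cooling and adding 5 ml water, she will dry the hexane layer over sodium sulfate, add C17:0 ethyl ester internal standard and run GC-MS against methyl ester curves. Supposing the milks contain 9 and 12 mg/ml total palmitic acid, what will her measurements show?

I notice that the internal standard goes in last, so earlier losses go uncorrected. How large would they be? Hexane/isopropanol extraction was developed for tissue with a large solvent excess, whereas milk is mostly water, with its fat in protein-coated droplets. Here, though, 1.6 ml of isopropanol meets about 1.8 ml of water, enough to destabilise those coats with vigorous mixing. About 98% of milk fat is triglyceride, which strongly favours hexane, and she extracts twice. Poor phospholipid recovery would barely affect palmitate, so I expect modest losses unless an emulsion persists.

Next I check the methylation. Roughly 70 mg of fat meets a huge methanol excess. The acetyl chloride supplies about 2.8 mmol of acid against 1 mmol of NaOH, so the second step is properly acidic and esterifies any soaps. Methyl palmitate is neither volatile nor water-soluble enough to be lost from cooled, sealed tubes or in the wash.

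Could the ethyl ester standard turn into methyl heptadecanoate and merge with milk's own C17:0? It enters after the acid and methanol have been washed out, so it should remain a distinct peak.

I expect results near 9 and 12 mg/ml, probably slightly low, with the second milk clearly about a third higher. She should dilute into the calibration range, account for extract volume, use the same internal standard in her curves and multiply methyl ester mass by 0.948 to report palmitic acid.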